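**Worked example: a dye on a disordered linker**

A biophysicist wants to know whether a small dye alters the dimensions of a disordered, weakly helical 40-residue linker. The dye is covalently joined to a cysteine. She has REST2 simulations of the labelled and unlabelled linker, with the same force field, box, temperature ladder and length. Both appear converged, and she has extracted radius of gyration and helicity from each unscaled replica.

Subtract the unlabelled run's mean radius of gyration from the labelled run's, using all equilibrated frames and combining blocking errors in quadrature. False compaction can arise when a reversibly binding ligand's trajectory is split and its unbound frames, which may be overly extended, stand in for the free protein. This dye never leaves, and the reference is its own matched simulation, so the ordinary comparison is sound. A difference beyond error indicates a predicted size change. Compare the joint distributions of size and helicity as well, since equal means can conceal shifted populations.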